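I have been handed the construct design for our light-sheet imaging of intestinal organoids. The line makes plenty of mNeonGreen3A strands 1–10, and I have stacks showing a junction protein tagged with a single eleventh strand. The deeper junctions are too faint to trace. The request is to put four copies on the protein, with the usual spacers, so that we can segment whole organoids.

If I simply duplicate the strand, I should expect barely a third more signal. The copies probably cling to each other, though that is only inferred from modeling. So I need to cut the unnecessary aspartate and two methionines off every repeat, leaving residues 1–13. I will try adding back one or two terminal aspartates for repulsion, each with and without tyrosine at position 12. A lone tag cannot tell me which version tolerates neighbors. I will therefore compare four-copy fusions, including the native one, and pick by green signal relative to a same-transcript reference.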